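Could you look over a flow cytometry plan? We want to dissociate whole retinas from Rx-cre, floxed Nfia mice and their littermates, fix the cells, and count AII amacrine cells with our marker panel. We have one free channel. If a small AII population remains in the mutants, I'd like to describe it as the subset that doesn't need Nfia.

Use the free channel for NFIA, with littermate AII cells as the positive reference. In this cross, large portions of nasal retina lose the protein completely, but AII cells remaining elsewhere still contain it, probably because recombination missed them. Dissociation mixes those territories, and your present panel cannot distinguish their cells.

Before dissociating, co-stain some oriented wholemounts for NFIA and an AII marker. Central dorsoventral sections won't do, as they miss nasal retina. Compare nasal, dorsal and ventral double-positive densities, each relative to its control region. If nasal is lowest, try running nasal pieces separately against equivalent littermate pieces, letting the map of protein loss guide your cuts.

Will that definitely give a cleaner answer? Pooling is adequate for showing a large loss, and NFIA-positive cells certainly cannot demonstrate independence from Nfia. The nasal dissection is more tentative, since the bias is known from one colony and its advantage over pooling is unproven. Add the antibody now, and split the retinas if your wholemounts support it.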